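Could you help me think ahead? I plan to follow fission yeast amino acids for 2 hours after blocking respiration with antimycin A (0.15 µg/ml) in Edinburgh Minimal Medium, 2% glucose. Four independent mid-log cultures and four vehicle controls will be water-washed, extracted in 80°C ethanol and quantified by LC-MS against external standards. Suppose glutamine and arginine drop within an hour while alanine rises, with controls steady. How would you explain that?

Even on 2% glucose, where fission yeast mostly ferments, its respiratory chain reoxidises mitochondrial NADH and keeps the oxidative TCA reactions running. Blocking complex III should therefore restrict the supply of 2-oxoglutarate, the carbon skeleton for glutamate and hence glutamine and arginine. EMM supplies ammonium but no amino acids, so continuing protein synthesis could drain these pools within an hour. Meanwhile, pyruvate that mitochondria oxidise less readily becomes available for transamination to alanine, which also consumes glutamate.

Could antimycin be doing this through another target? Your dose is only about 0.3 µM, and it binds complex III very tightly. An unrelated effect would have to be both potent and fast, and mimic the pattern expected from respiratory inhibition, which is unlikely. Superoxide from the blocked complex could contribute by damaging aconitase, but you don't need it to explain the result.

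The water wash could also lose amino acids or let metabolism drift. To create your pattern, though, it would have to affect treated cells selectively, and general leakage would lower alanine too. With a quick, identical wash, I'd expect little distortion.

I would read the result as evidence that respiration supports amino acid synthesis even during fermentative growth: 2-oxoglutarate becomes limiting, glutamine and arginine fall, and spare pyruvate goes to alanine. Reduced mitochondrial energisation may further slow arginine synthesis, several steps of which occur there. Pool sizes alone don't establish flux, but falling 2-oxoglutarate and glutamate would support this explanation, as would improved growth of treated cells given arginine or glutamine.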